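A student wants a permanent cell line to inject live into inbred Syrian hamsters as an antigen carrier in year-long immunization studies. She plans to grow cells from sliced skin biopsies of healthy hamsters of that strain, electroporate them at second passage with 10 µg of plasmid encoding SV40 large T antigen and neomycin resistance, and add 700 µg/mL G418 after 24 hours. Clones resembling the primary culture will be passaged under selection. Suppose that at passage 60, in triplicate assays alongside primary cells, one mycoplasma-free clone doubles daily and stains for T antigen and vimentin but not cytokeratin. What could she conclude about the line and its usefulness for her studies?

Daily doubling at passage 60 indicates immortalization, and vimentin without cytokeratin fits a fibroblast origin. The difficulty is how that growth was achieved. Large T antigen disables p53 and Rb, and sixty passages give further growth-promoting changes time to accumulate. Would that matter in these animals? Syrian hamsters are particularly susceptible to SV40 tumours, and their SV40-transformed cells commonly grow as sarcomas. The recipients share the cells' strain, so there is no allograft barrier. T antigen can provoke immunity, but she cannot rely on rejection, and a year is ample time for tumours to emerge. Normal morphology does not exclude this.

Live use would first require a tumorigenicity study in that strain, at the intended dose and with comparable follow-up. Irradiated cells or early-passage primary fibroblasts would be safer carriers, provided they deliver the antigen adequately.

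She can conclude that she has an immortalized, fibroblast-like line useful in vitro, but it may well form tumours and should be treated as unsuitable for live injection in her year-long studies.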